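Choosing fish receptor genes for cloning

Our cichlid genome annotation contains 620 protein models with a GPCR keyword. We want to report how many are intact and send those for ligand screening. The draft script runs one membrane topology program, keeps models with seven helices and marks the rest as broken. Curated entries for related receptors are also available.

Validate the filter before discarding anything. A generally accurate program may reject half of a healthy family because similar sequences trigger the same mistake. Using homolog profiles does not prevent this, nor does a textbook fold.

1. Estimate from curated entries what fraction should have seven helices, because keywords also retrieve nonmembers.
2. Cut off transit and signal peptides to avoid false helices. Wherever a signal peptide was cut, fix the new start as non-cytosolic.
3. Above all, pass well-characterized, intact receptors from every major subfamily through several unrelated predictors. Each rejection exposes a pipeline error. Published experience is inconsistent, and rankings can flip between GPCR collections, so these controls must decide.
4. Borrow experimental topology where a homolog exceeds 40% identity and 80% of query length, with every helix aligned. Partial matches can omit crossings.
5. Filter on curated counts or a consensus topology model, weighting experiments about 20 and predictors by their fraction of correct proteins. This limits any one tool's influence.
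6. Examine rejected models individually, since an odd count alone cannot establish a broken gene.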